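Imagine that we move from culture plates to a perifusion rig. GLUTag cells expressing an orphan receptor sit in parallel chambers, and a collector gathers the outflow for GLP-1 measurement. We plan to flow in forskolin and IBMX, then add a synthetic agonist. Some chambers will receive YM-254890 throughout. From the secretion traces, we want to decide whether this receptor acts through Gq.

You will be tempted to lay the two agonist traces together and credit the gap to the receptor. But in GLUTag cells, YM suppresses forskolin/IBMX-evoked secretion without any added receptor, even at 100 nM. A lower trace could make a stimulatory receptor look Gq-dependent, or bury the recovery from an inhibitory one. Collecting more fractions won't separate those effects.

So choose a stimulus that the inhibitor spares. Start with the phorbol ester PMA at 300 nM. In ordinary incubations it roughly quadruples secretion, with no detectable loss to YM. You will verify that under flow.

Next, set the inhibitor dose using agonist-evoked calcium flux. Take the lowest concentration that inhibits maximally, and make sure 15 mM KCl still gives a calcium response. Workable incubation conditions are 100 nM YM, 15 minutes of pretreatment and two hours of stimulation in 1 mM glucose.

Now assign chambers to basal, stimulus-only and stimulus-plus-agonist conditions. Run each with and without YM, using both control and receptor-expressing cells. Ask two things of the traces. Does the stimulus survive YM? Can you still see the receptor working?

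That second question matters because PMA can obscure a receptor. With GPR17, constitutive inhibition disappears and agonist-driven inhibition becomes marginal. PMA also switches on protein kinase C, below Gq, so it might bypass the pathway, and its ability to expose Gq dependence is unproven. If your effect disappears, try 50 mM KCl first. The evidence that it largely avoids suppression is thin, so ask both questions again.

Finally, express secretion with agonist as a percentage of stimulus-only secretion over the same fractions, separately for vehicle and YM, and inspect the raw traces. Once both checks pass, take a shrinking effect as support for Gq involvement. Take a clear, unchanged effect as not needing Gq, allowing that PMA might hide a further contribution.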